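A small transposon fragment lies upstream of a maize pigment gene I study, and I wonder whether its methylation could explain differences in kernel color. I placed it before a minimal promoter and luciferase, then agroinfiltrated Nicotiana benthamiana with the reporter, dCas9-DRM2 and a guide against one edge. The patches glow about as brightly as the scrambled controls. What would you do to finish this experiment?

Try removing methylation next. Your fragment may glow with methylation already supplied by the leaf, making DRM2 redundant. Infiltrate dCas9-TET1 and its dead counterpart side by side, each with scrambled, edge and central guides separately, since an edge guide may miss the important cytosines. Divide active TET1's targeting/scrambled ratio by dead TET1's. A quotient below one means methylation sustains activity, and one above means it inhibits activity. This explanation rests on limited evidence, and DRM2 might simply be weak, so check the patches by bisulfite sequencing. If they are saturated, try adding methylation in budding yeast, which starts without any.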